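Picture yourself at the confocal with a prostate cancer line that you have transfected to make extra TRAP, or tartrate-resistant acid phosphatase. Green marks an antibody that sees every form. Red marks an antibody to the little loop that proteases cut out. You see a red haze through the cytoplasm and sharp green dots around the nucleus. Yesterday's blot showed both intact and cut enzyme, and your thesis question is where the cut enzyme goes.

You will want to point at the green dots. But red requires a loop that the antibody can reach. Your blot unfolded the protein, whereas in a fixed cell the loop may be tucked away or covered. Every dot could be precursor.

So the slide that matters most carries cells with precursor and no cut enzyme on a reducing blot. Try your mock transfectants. Don't simply trust a cathepsin K inhibitor, because cleavage can carry on regardless.

Give both lines identical staining and imaging, in at least three independent cultures. Sum each stack, outline the cytoplasm without the nucleus, and score each color's spottiness as its standard deviation divided by its mean, times 100. Also take each color's three-dimensional Pearson's correlation with a vesicle marker.

Does green still outscore red in the control? Then you must say the dots could be cut enzyme, masked precursor, or both. Does the gap appear only with cleavage? Then you have support, which you confirm by blotting purified vesicles.

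Masking itself remains an inference from one cell background, so test your antibodies on knockout cells, and check that they recognize both native and introduced TRAP.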